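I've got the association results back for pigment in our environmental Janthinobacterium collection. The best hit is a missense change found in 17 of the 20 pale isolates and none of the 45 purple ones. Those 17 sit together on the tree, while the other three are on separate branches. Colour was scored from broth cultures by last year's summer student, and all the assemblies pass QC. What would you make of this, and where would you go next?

I'd treat it as a marker of that clade for now. The 17 probably inherited both the variant and their paleness from one ancestor, so they amount to roughly one observation, and any other change on that branch could be responsible. A lineage-aware analysis such as pyseer's mixed model is worthwhile, but can't separate variants that always occur together.

First I'd rescore the colour, because violacein depends on temperature, aeration, medium and culture age, and pale variants can arise during subculture. Streak the 20 pale isolates and their closest purple relatives from frozen stocks onto R2A with and without 1% glycerol. Grow triplicates at 20 to 22°C and score them blind on days 2, 4 and 7. For borderline isolates, extract equal amounts of cells in ethanol and read at 575 nm. Any that turn purple have a working pathway, which points to regulation or the original scoring.

Meanwhile, list everything specific to the clade, including indels, promoter changes and gene losses. Inspect vioABCDE and the jqsA, jqsS and jqsR quorum sensing genes in all 20, using mapped reads too, since an assembly can pass QC with an insertion sequence hidden at a contig break. Check average nucleotide identity as well, because the clade could be a separate species that lacks the operon.

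The three scattered isolates are especially useful, as they probably represent independent losses. Compare each with its nearest purple relative. Different damaging changes in your candidate gene or its pathway would strengthen the case considerably, though finding none wouldn't exclude it.

If the candidate survives, swap the allele in both directions. Loss of colour in a purple strain and restoration in a pale one would be convincing. Supplying the purple allele on a broad host range plasmid, alongside an empty vector control, is a quicker first test. If nothing stands out, compare vioA expression in early stationary phase to see whether the pathway is being switched on at all.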